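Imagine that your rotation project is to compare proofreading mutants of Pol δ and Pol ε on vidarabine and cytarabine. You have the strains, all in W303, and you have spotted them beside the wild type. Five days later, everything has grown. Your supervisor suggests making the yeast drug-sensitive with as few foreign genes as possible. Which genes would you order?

Most of you would pick a transporter and one broad kinase, as in BrdU labelling. But deoxycytidine kinase, the likely choice, is poor at activating vidarabine, and the first phosphorylation is your real obstacle. On defined medium without thiamine, adenine, uracil and leucine, both drugs already get in well enough. So order two human kinases: adenosine kinase, ADK, for vidarabine, and deoxycytidine kinase, DCK, for cytarabine. Integrate both, make your strains able to grow on that medium, and titrate each drug. Don't assume the same uptake on rich plates.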